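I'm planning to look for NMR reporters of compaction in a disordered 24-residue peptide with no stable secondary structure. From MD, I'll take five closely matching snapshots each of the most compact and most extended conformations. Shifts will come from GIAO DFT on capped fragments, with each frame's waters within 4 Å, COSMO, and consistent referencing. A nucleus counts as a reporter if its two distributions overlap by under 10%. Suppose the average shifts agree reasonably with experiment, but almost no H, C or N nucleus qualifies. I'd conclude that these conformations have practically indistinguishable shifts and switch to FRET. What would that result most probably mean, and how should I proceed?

Could the shifts really be indistinguishable? They might be. Shifts mostly report local structure, and a disordered chain can compact with little local change. But does this test show that? I need to know what sets the width of each distribution.

Is it referencing or capping? Consistent treatment should cancel much of that error. Is it backbone variation? Closely matching snapshots limit that. What about the waters? They keep moving even when the peptide barely does. Each frame freezes one set of hydrogen bonds, which polarizes the nearby groups. That can move an amide proton by around a ppm and a nitrogen by several. Instantaneous bond lengths and angles add scatter, including for carbon. COSMO does not average any of this away.

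Would the spectrometer see that scatter? No. Those motions take picoseconds or less, so it sees their average. Two broad snapshot distributions can overlap almost completely while their means differ measurably. Five frames also define those means poorly. Does agreement with experiment rescue the test? Not much, because it largely reflects atom and residue type.

So I think a null result would most probably reflect frozen solvent and vibrational noise, judged by an unsuitable criterion, though results differ between labs on how much explicit waters obscure conformational differences. I am confident that it would not establish indistinguishable shifts. I am less sure that useful reporters exist.

How would I proceed? Replace overlap with the difference between mean shifts and its uncertainty. Sample several independent conformers per class, so one accidental torsion cannot pose as compaction. Average each over many solvent configurations, starting with a few fragments to learn how many frames you need. Then test the best candidates by NMR under conditions that change compaction. I would switch to FRET only if the converged differences, scaled by a realistic population change, fall below your experimental precision.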